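Seeing equal electrical beat durations in two paced lines of stem-cell-derived heart cells, a hasty reader decides that their genetic difference does nothing. Yet pacing can conceal a real difference, probably because each stimulus arrives before the lines' starting voltages drift apart.

Similarly, pipette recordings can make a hippocampal circuit seem sparsely wired, possibly because nucleotides escaping from the approaching pipette quieten synapses. The mechanisms differ, but each result may describe tissue already altered by the measurement, as could happen in the following case.

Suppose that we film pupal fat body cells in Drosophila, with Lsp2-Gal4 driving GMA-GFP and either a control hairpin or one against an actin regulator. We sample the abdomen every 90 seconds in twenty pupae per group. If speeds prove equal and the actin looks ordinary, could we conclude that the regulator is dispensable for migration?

Both groups receive a tool that engages the apparatus under test, and an influence common to both need not cancel. The reporter corresponds to the stimulus or pipette, and the equal speeds to the missing difference. GMA-GFP itself perturbs speed in these cells, apparently lowering it. Whether that hides this knockdown is unknown, but a real effect could be only 15%, and a useful gene might be discarded. We could claim only that no difference was detected with GMA-GFP present.

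Ordinary-looking actin adds no assurance, because GMA-GFP lacks the visible abnormalities produced by Utrophin-GFP, which also slows these cells. Nor does its history of use in this tissue. Repeat the comparison with LifeAct-GFP, which leaves speed without significant change under Lsp2-Gal4. Track nuclear mCherry in both groups, with and without the reporter, and let the reporter-free pair decide whether the knockdown affects speed.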